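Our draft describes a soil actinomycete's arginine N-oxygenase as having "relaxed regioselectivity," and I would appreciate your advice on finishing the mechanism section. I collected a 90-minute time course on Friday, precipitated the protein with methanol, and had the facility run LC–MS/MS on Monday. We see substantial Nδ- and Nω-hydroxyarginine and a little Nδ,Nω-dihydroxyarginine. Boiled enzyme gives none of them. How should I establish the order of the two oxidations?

This pattern can arise when an enzyme hydroxylates in strict order and its dihydroxy product then spontaneously loses either hydroxyl. A weekend's wait could deplete that product and create an apparent second intermediate. Boiled enzyme makes nothing that could decay this way.

First, repeat the experiment with an internal standard and prompt, equally timed injections. Distinguish the isomers using fragments verified with standards.

Next comes the essential test. Reanalyze those supernatants after hours, one day and one week on the bench. An isomer that increases while dihydroxyarginine declines has a source other than your enzyme.

Then, using calibrated dihydroxy concentrations D, obtain k from the negative slope of ln D against storage time. With f as isomer gained per D lost, breakdown supplies roughly f·k·∫D dt during incubation and handling. A clear surplus in fresh samples suggests another source, although methanol may change the decay rate.

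Finally, test each isomer as substrate and look for an early lag. Evidence for this reversion is limited, and direct Nω hydroxylation remains possible, so hold "relaxed regioselectivity" until you have checked.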